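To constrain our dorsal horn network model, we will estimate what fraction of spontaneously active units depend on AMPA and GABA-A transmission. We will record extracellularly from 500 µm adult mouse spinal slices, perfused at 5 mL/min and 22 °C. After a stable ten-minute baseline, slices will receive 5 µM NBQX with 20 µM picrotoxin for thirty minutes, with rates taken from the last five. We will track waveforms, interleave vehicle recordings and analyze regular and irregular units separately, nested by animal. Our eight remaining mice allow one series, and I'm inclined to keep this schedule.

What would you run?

My first question was whether thirty minutes is enough in a 500 µm slice at 22 °C, since slow penetration could make dependent units look resistant. At 5 mL/min the bath should exchange quickly, and small molecules should diffuse a few hundred micrometres within minutes to tens of minutes. Reading the last five minutes therefore seems reasonable, although I am less certain for the deepest units. A longer application would bring more drift and unit loss.

Neither drug is perfectly selective. Picrotoxin also blocks glycine receptors, but mainly homomeric ones, whereas adult spinal synapses mostly use the less sensitive heteromeric form. NBQX can reach kainate receptors, though at 5 µM its effect should be predominantly on AMPA receptors. Raising either concentration to secure a fuller block would cost selectivity. Solvent effects and rundown are covered by the interleaved vehicle recordings, and waveform tracking helps distinguish a drifting unit from one that is slowing.

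Removing inhibition could also unmask NMDA-driven firing, so a unit that keeps going is not necessarily a pacemaker, and lost excitation and lost inhibition may cancel in some cells. That would undermine a claim about intrinsic activity or either receptor alone. It does not undermine the net response to combined blockade, which your model can reproduce by removing the same two conductances. Adding further antagonists would change the question, and dividing eight mice among single-drug arms would weaken the estimate.

I would run the schedule as written and give the model the fraction of regular and irregular units silenced or changed by the combined block, judged against vehicle and nested by animal.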